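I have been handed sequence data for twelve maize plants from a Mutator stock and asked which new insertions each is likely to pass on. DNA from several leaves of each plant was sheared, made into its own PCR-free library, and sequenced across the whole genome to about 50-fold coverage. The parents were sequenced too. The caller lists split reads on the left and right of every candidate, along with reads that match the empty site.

My instinct is to ask for both junctions and roughly half the local reads. Is there any reason to distrust that?

There would be if the flanks had been amplified outward from the terminal repeat. Small efficiency differences then multiply over dozens of cycles, real insertions lose an end, and I would have to rely on detection in independently sampled tissues. But these libraries are PCR-free. Both junctions and the empty allele were sampled by shearing, so their counts reflect the DNA present.

At this coverage a heterozygote should have about 25 reads crossing each junction, somewhat fewer after alignment filters. Missing one side by chance is very unlikely in unique sequence.

I will use the standard filter. I will require left and right junctions with the nine-base duplication, check that the insertion fraction is compatible with one half or one, and subtract parental sites. Low-fraction sites are probably somatic, and one-sided sites go aside for inspection as possible mapping errors or rearrangements. We can confirm the chosen insertions in progeny.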